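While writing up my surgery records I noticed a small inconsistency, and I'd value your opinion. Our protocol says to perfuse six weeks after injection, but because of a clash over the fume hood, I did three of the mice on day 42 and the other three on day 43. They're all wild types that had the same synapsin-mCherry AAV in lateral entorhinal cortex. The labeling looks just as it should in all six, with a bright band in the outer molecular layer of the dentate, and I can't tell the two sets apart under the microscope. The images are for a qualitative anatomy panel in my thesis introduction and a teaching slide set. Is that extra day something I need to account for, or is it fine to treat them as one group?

It's fine to treat them as one group. AAV-driven mCherry expression is at or near its plateau by six weeks, so one more day makes no meaningful difference, and ordinary variation between injections will be much larger. The band in the outer molecular layer is just what you'd expect from the lateral perforant path.

Keep the actual dates in your surgery records, and write "perfused 42 to 43 days after injection" in the methods or figure legend. Then choose whichever sections show the anatomy best for your panel and slides.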